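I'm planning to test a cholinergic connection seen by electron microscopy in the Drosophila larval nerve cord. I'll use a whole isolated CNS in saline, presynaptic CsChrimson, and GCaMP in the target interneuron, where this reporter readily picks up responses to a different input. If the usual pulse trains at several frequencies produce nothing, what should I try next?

Many people would blame the indicator, but it already reports another input in that very cell.

Notice instead how much circuitry remains attached to the pair you care about. When a measured element receives both positive and negative drive, the negative can swallow the positive, and pushing harder may recruit more of both. An isolated CNS keeps its inhibitory interneurons, so they could hold your target down and lead you to dismiss a functioning contact. This happens in the living adult brain. For your larval pair it is a suspicion, which you can test by blocking inhibition.

Start from the adult recipe, expecting that it may need adjustment. After recording in saline, incubate for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, which together block GABA-A, GABA-B and glutamate-gated chloride receptors. Repeat your trains in the mixture, imaging dendrites at the contact, and try 300 µM picrotoxin too. A disinhibited cord can burst on its own, so give no-retinal preparations identical treatment. A masked pathway should appear as stimulus-locked responses that those controls lack, whereas another flat trace would leave the question open.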